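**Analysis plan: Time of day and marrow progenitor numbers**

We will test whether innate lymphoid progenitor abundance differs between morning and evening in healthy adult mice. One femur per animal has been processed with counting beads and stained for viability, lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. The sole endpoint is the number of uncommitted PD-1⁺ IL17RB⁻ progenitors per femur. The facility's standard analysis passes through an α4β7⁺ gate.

**Choice of gate.** An α4β7 requirement undercounts late ILC2-committed precursors, because the integrin wanes once IL17RB is expressed. Our endpoint includes only the earlier, IL17RB-negative progenitors, on which α4β7 is high. We will therefore use the standard analysis.

**Enumeration.** Live, single, lineage-negative cells will be gated successively as CD127⁺ CD135⁻, α4β7⁺, ST2⁻ IL18Rα⁺ and PD-1⁺ IL17RB⁻. An analyst unaware of collection time will set thresholds from fluorescence-minus-one controls. Cells per femur will equal gated events divided by bead events, multiplied by beads added, and divided by the fraction of the femur's suspension that was stained.

**Comparison.** Each mouse will contribute one value. We will compare log-transformed counts with Welch's t-test and report the evening-to-morning ratio of geometric means with its 95% confidence interval. Raw event numbers will accompany the estimates, since counts of rare cells carry appreciable sampling error.

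**Scope.** Conclusions will concern the size of the uncommitted progenitor pool at the two sampling times.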